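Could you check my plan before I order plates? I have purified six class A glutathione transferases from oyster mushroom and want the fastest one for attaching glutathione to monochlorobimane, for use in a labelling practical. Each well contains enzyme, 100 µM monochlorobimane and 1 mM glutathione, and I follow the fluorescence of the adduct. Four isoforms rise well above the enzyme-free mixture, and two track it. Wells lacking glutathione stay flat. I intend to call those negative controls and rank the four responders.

Go ahead with that ranking. Omitting glutathione makes a misleading control when fungal class A enzymes are tested on the ester 4-methylumbelliferyl acetate. They can slowly cleave it unaided, and glutathione speeds some isoforms while making others undetectable. With that ester, you would score both conditions separately and use the glutathione-free reaction to study ligand binding.

Your signal, however, comes from the glutathione adduct itself. That product cannot form without glutathione, so your flat wells are valid negative controls.

1. Keep both substrate concentrations, the pH and the temperature the same for all isoforms, and run replicate wells.
2. Fit the early, straight part of each trace.
3. Subtract the slope of the enzyme-free mixture, since some adduct forms spontaneously.
4. Divide the net slope by the enzyme concentration, and check that halving the enzyme roughly halves the net slope.
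5. Choose the isoform with the highest value.

Record the remaining two as having no detectable activity on monochlorobimane under these conditions, and leave them out of the practical.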